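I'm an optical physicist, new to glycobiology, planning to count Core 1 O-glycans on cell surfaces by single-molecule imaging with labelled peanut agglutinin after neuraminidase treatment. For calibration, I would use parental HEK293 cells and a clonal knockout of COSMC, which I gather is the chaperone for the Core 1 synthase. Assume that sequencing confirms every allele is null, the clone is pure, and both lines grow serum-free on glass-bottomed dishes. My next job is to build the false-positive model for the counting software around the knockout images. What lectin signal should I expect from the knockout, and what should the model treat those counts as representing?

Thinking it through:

Should the knockout be dark? Without COSMC, most Core 1 synthase misfolds and is degraded. The glycans then largely stop at a single GalNAc, which peanut agglutinin binds poorly. So I expect a large drop.

Could stray parental cells or serum glycoproteins supply signal? The pure null clone and serum-free growth make both unlikely. Lectin sticking to glass is possible, but cell-free areas will reveal that.

Does losing the chaperone remove every target? Not necessarily. The synthase gene, C1GALT1, is intact. If a little enzyme folds unaided, it will make real Core 1. I cannot say how much survives in this clone, but single-molecule imaging could detect amounts that look negative in bulk.

What else can bind? Some gangliosides carry the same terminal disaccharide and do not need COSMC. Neuraminidase exposes more of them. It also uncovers galactose on N-glycans, which binds weakly. Would that background match in both lines? I doubt it. Shortening the O-glycans changes surface crowding, and so may change access to these sites.

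What happens if I call all of this false? I risk subtracting real Core 1 and teaching the software to reject true binding events. Parental counts would then come out low.

I therefore expect a much reduced but measurable signal. I am fairly sure of that, and less sure of its makeup. Model it as a mixture of nonspecific events, other glycans and possible residual Core 1. For the false-positive estimate, I would use an identically treated C1GALT1 knockout, which lacks the enzyme itself. A reproducible excess in the COSMC clone would point to residual Core 1. I would also image each line with competing galactose to measure its own sugar-independent floor.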